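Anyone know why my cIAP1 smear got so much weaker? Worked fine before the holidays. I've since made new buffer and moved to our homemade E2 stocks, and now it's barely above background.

My bet is the homemade E2, with the buffer second. Run old and new E2 in old and new buffer, borrowing proven stocks if yours are gone. Those four reactions should separate them.

1. The E2 may be partly inactive or more dilute than you think. Check the amount on a Coomassie gel and confirm that it's the same isoform, ideally a UBE2D. Incubate 2 µM with 100 nM E1, 50 µM ubiquitin and Mg-ATP for ten minutes, then run it with and without DTT. Much of it should shift up by about 8 kDa in the nonreduced lane. If it charges poorly, try fresh DTT or reprep. If it charges well, remove any bulky tag and desalt it.
2. The buffer may have bad ATP, missing magnesium or the wrong pH. Remake 50 mM Tris pH 7.5, 50 mM NaCl, 5 mM MgCl2, 0.5 mM DTT and 2 mM fresh, neutralised ATP. Leave out EDTA, which can strip the RING's zinc.
3. The E1 or cIAP1 may have suffered in storage. If all four reactions are weak, thaw untouched aliquots. Failure to charge a proven E2 points to E1, while normal charging points to cIAP1.

Load an old positive sample too, if you have one, to catch a tired antibody or poor transfer.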